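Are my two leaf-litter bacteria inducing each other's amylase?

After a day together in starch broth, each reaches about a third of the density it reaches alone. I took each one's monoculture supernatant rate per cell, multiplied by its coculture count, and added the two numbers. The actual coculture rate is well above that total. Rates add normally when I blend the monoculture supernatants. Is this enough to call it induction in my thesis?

Not yet. Secreted activity can plateau with density, so a third as many cells may make nearly as much amylase, which your calculation would mistake for induction.

Test this by growing each species alone to densities covering both its counts, with starch and harvest time unchanged. Fit activity = un/(K + n), with density n, plateau u and half-saturation density K, and compare a proportional fit. Read each curve at its coculture density and add them. Only an excess beyond that total's uncertainty suggests induction. Also show the plain monoculture sum, which suffices if both remain on their plateaus.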